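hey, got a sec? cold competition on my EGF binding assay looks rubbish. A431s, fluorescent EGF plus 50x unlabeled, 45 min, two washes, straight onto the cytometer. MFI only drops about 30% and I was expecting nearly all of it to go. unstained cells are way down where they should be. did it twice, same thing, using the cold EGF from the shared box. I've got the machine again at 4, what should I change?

Use fresh cold EGF, fewer cells, and keep everything on ice. My first suspect is that your competitor isn't filling the receptors, either because the shared stock is weaker than labeled or because A431s have so many. At roughly two million receptors per cell, a million cells in 100 µl gives about 30 nM receptor, so 50x a low tracer concentration can still leave plenty free. If you incubated warm, internalization adds signal that won't wash off.

For 4 o'clock, serum-starve for an hour or two if there's time, and lift with EDTA or brief Accutase. Use about 50,000 cells in 200 µl of ice-cold PBS with 1% BSA. Preincubate with 1 µM unlabeled EGF (about 6 µg/ml) from a new vial for 20 minutes, then add about 5 nM fluorescent EGF without washing. Leave for 45 to 60 minutes on ice in the dark, wash twice in cold buffer, and read promptly, gating on live singlets. Check that your excess is molar, especially if the tracer is a streptavidin complex, which can also be harder to compete because it is multivalent.

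Run unstained, tracer alone, tracer plus fresh competitor, and tracer plus the shared stock at the same concentration. If only the fresh one works, the shared stock is bad. If both work, it was your original conditions. I'd expect a drop of around 90% after subtracting the unstained signal.

If neither works, suspect sticky or aggregated tracer, or free dye, which unstained cells can't reveal. Add a tube preblocked with 20 µg/ml cetuximab if anyone has some, or stain EGFR-negative cells such as CHO. Signal that persists there is nonspecific, so titrate the tracer down or replace it. Cetuximab also makes a good stand-in if you can't find fresh EGF today.

Before staining, spin the tracer for five minutes at top speed in a microfuge and pipette from the top to leave aggregates behind.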